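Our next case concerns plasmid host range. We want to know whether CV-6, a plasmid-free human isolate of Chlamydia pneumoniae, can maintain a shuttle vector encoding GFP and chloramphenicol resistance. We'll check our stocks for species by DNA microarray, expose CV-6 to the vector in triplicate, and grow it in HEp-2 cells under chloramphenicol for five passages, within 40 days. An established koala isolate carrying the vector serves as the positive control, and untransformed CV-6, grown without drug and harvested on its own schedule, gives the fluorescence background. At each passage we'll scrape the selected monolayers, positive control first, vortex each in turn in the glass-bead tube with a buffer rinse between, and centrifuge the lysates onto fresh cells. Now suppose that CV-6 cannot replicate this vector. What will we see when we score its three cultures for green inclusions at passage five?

We will probably see green inclusions in all three cultures, but they will be the koala isolate. Could so little contamination really take over? Here it can, because we process the positive control first in a shared bead tube, and a buffer rinse leaves infectious elementary bodies behind. These are already fluorescent and chloramphenicol resistant, so they multiply while CV-6 is suppressed, and every passage adds more. Our species check cannot distinguish two C. pneumoniae isolates, and our separately harvested background control escapes the carryover. We would wrongly conclude that CV-6 maintains the vector. We need a fresh tube and beads for each culture, and strain-specific chromosomal sequencing of any green survivors.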